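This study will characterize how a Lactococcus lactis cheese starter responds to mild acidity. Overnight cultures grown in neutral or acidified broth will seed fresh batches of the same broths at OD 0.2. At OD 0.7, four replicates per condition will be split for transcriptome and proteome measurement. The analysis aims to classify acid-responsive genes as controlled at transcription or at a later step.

We will measure the proteomes of both inocula separately before classifying any gene, because they supply nearly 30% of harvested biomass. The neutral overnight acidifies itself and could accumulate acid-response proteins, perhaps beyond treated levels, thereby hiding induction. Matched broths and absent stationary-phase markers will not count as evidence against this.

Genes with increased RNA, level protein and a high control inoculum level will be labeled as possible carryover. We will retest them after at least eight exponential doublings at controlled pH, assigning later-step regulation only where the mismatch persists or inoculum levels cannot explain it.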